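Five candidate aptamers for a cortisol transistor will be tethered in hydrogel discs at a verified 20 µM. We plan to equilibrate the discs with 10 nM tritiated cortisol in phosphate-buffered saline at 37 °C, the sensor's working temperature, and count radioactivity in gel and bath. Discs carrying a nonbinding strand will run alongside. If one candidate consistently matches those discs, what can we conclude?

Steroid sticking to the gel is the obvious worry, but the control discs account for it.

A subtler question is whether this negative depends on anything beyond binding, since an assay that needs a second event misses activity whenever that event fails. Young brain organoids, for instance, can contain a hormone-converting enzyme yet show no product in their medium, possibly because they retain or destroy it. On a transistor, uncharged cortisol probably registers only by changing the aptamer's shape, and at some temperatures it binds silently.

Here, however, the cortisol itself is counted. A bound molecule adds radioactivity to the disc whether or not the DNA moves, and with so much aptamer, even micromolar affinity would give clear enrichment.

Read the result in the ordinary way. Report no useful binding by that tethered candidate in this buffer at 37 °C, and proceed with those that concentrate the tracer.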